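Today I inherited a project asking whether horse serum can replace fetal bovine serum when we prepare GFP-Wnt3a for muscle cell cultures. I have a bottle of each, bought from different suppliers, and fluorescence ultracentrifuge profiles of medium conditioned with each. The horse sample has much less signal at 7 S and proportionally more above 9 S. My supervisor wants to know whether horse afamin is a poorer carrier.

Do these bottles differ only in species? I need the processing certificates, because suppliers often sell serum already inactivated at 56 °C. That alone can lower the 7 S Wnt3a–afamin complex and leave mainly big assemblies. Reading these profiles as horse against cow could mean mistaking a water bath for biology.

I'll order both sera untreated and split each three ways before culture: left alone, heated, and heated with purified afamin added back. I can't assume horse serum responds the same way, so the add-back will be informative. Immunodepletion with an antibody that recognizes horse afamin would confirm the peak's identity.

The media will go into the centrifuge with no detergent or concentration step. I'll correct each c(s) distribution for its own viscosity and density, then integrate. Only the untreated pair speaks to species, and even there afamin concentration could differ.

My baseline should be about half the signal in big assemblies. Since these seem to signal and can be broken up by Frizzled8 or sFRP2, horse serum may serve regardless. Reporter activity divided by background-subtracted GFP will decide that.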